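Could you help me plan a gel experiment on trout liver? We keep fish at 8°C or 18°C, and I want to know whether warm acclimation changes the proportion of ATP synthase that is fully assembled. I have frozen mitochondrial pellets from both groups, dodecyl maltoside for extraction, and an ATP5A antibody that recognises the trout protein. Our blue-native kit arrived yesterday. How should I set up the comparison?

Switch to high-resolution clear-native PAGE, keeping Coomassie out of samples and buffers. The G-250 in your kit can split the enzyme's F1 head from its Fo base, mimicking incomplete assembly whichever detergent you use. Supply charge instead with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Match detergent-to-protein ratios, run at 4°C, and blot for ATP5A. Holoenzyme signal divided by total lane signal estimates assembly. Evidence for the splitting is qualitative and samples vary, so run one extract both ways. F1 seen only with dye suggests an artefact.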